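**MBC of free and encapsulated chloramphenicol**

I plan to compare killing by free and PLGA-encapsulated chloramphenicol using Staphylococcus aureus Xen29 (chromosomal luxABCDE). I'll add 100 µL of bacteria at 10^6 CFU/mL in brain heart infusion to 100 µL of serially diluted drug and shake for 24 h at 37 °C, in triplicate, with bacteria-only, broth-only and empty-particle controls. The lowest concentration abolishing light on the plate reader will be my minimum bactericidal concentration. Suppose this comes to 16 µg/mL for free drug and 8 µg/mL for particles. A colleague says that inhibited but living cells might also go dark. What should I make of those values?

Your colleague is right. Treat 16 and 8 µg/mL as concentrations that suppress luminescence, probably close to the minimum inhibitory concentrations. They do not establish killing, and the true bactericidal concentrations are likely to be much higher, possibly beyond your dilution range.

Chloramphenicol is mainly bacteriostatic against S. aureus, and your values lie around its usual inhibitory range. It blocks protein synthesis, including production of the Lux enzymes, so living cells can dim over 24 hours. An arrested inoculum of 5 × 10^5 CFU/mL also contains roughly a thousandth or less of the cells in a grown control, so it may read near background with no killing at all. None of your controls distinguishes arrested cells from dead ones.

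The apparent advantage of the particles is a single step if your dilutions are twofold, which is within ordinary assay variation. Even if reproducible, it would indicate better inhibition and leave killing unmeasured.

To obtain the MBC, count the starting inoculum, then plate samples from every dark well on drug-free agar at 24 hours. Dilute or wash the samples to limit carryover, particularly since particles can pellet with the bacteria and keep releasing drug. The MBC is the lowest concentration giving at least 99.9% killing, which here means no more than about 500 CFU/mL. If no well reaches that, report it as greater than the highest concentration tested.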